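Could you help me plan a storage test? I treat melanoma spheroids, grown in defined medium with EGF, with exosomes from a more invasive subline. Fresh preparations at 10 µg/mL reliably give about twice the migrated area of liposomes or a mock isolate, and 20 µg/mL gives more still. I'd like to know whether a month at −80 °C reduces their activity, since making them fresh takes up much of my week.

Keep your present assay and compare frozen with fresh material directly. Added exosomes can look inert when a recipient's own vesicles and its medium already drive migration as far as it will go. That is when suppressing secretion with GW4869 and adding exosomes back is worth the trouble. Your spheroids respond clearly at 10 µg/mL and further at 20, so you already have room to see a loss of potency.

Freeze single-use aliquots from several independent preparations, after testing each one fresh. A month later, run them at 5, 10 and 20 µg/mL beside newly made exosomes, liposomes and the mock isolate. Base the stored doses on the protein measured before freezing, so that lost material counts as lost activity. Match spheroid size, buffer volume and dosing schedule, and randomise well positions.

Express each area relative to its starting value, subtract the liposome control, and compare the dose curves, treating the preparation as the replicate. Decide beforehand how much loss you can accept, and switch to frozen stocks if the confidence interval excludes a larger loss.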